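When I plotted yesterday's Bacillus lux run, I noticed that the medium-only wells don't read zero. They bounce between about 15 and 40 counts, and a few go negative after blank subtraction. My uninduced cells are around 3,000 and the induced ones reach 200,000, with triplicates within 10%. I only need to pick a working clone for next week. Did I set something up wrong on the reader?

No, nothing here suggests a setup problem. Readings of 15 to 40 counts in medium alone are ordinary background from the detector, the plate and a little stray light. When you subtract the average blank, some blank wells fall below that average and go negative, as they should.

Your uninduced cells are 75 times above the highest blank, induction is about 67-fold, and your triplicates agree well. Subtracting the background changes the uninduced value by about 1%, so it won't affect your choice. If the negatives spoil a log plot, just leave the blanks off it.

Pick a clone with strong induction, low uninduced signal and normal growth, dividing by OD if the densities differ. If several look alike, take a typical one rather than an unusually bright outlier. Restreak it, freeze it and a backup as glycerol stocks, and keep the same reader settings next week.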